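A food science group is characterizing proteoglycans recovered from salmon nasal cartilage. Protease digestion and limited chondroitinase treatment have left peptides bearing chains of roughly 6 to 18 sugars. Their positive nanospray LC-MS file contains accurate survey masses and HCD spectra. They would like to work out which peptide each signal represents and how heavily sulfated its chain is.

Follow one molecule through the instrument. In solution, its mass is the sum of its peptide P, an unsaturated linker hexasaccharide, k further disaccharides and s sulfates:

M = P + 993.2809 + 379.1115k + 79.9568s.

Suppose it loses a sulfates during ionization and b more during HCD. The survey scan then reports s − a, while fragments retain at most s − a − b.

Sulfate's fragility suggests that both losses are large, which would demand negative mode. However, the energies differ. HCD deliberately breaks bonds and can remove every sulfate, while gentle nanospray appears to leave a near zero. The survey mass therefore approximates M, and HCD supplies P through backbone fragments, which negative mode produces poorly. One positive run thus gives:

s = (M − P − 993.2809 − 379.1115k)/79.9568.

Subtract other modifications and adducts first, including phosphate if a fragment appears at P + 212.0086. Choose the k giving an integer composition within 10 ppm.

The assumption about a rests on one setup, but it is testable. Source fragments form after chromatography, so they must track their heavier parents exactly. If such signals are substantial, soften the source and treat s as a minimum.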